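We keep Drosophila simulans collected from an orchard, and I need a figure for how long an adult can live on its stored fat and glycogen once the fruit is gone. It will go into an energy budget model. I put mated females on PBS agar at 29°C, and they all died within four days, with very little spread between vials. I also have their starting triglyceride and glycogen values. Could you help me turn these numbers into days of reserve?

Hold off on that conversion, because it assumes the flies died when their fuel ran out. PBS provides mostly sodium chloride and no trace metals, and flies can die on it earlier than their reserves dictate. Your figure could be days too short, and every vial would share the error.

Repeat the assay on the mineral base of the holidic (chemically defined) fly diet.

1. For one litre, autoclave 20 g agar in about 850 mL purified water and cool it to about 60°C.
2. Add 100 mL sterile buffer containing 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃.
3. From separate stocks, add 250 mg CaCl₂·6H₂O, 250 mg MgSO₄, 25 mg FeSO₄·7H₂O, 25 mg ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Make up to volume and pour, adding no other nutrients. I am quoting from memory, so check the standard formula.
4. Alongside it, run PBS agar, water agar and mineral agar without acetic acid, ideally at matched pH. The last controls for the acid's roughly 10 kcal/L.
5. House 15 mated females per vial at 29°C and 65% humidity. Transfer them every second day and score deaths twice daily.
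6. Reserve extra vials for sampling through at least day seven, adjusted to a pilot curve, and assay triglyceride and glycogen near death.

In D. melanogaster, this medium can stretch an experiment to about ten days at the upper end. The evidence is thin and may not carry over to simulans, so let your parallel vials decide. If survival differs between the calorie-free media, the shorter time reflects something besides reserves.

No correction factor can rescue your present figure. Enter the new one as days of reserve only if stores are depleted near death, and state the medium, strain, sex and temperature with it.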